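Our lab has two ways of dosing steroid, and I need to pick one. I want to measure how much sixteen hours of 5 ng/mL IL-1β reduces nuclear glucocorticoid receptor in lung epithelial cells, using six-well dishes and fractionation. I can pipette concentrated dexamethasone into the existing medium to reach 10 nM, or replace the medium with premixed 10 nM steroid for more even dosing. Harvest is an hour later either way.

This looks like a choice of pipetting technique, but one method also ends the earlier treatment. Whenever that happens, the measurement includes any recovery that takes place during the assay. Recovery can be quick even where the onset was slow.

Premixed steroid would give your cells an hour without IL-1β. Their nuclear receptor should then be close to that of the controls, and you would report little or no inhibition from a cytokine that does inhibit.

Of the two, take the addition to existing medium. Overnight IL-1β reduces nuclear receptor by around 30% in these cells only when exposure continues through the steroid challenge. Pretreatment alone has no clear effect, nor does co-treatment alone, and the explanation is still open. Add the same small volume to every dish and swirl well. The 30% estimate assumes cytokine is replenished with the steroid, and I can't promise that the overnight supply keeps its full activity. So, in your first run, include dishes changed into 10 nM dexamethasone plus fresh 5 ng/mL IL-1β, with their own medium-changed steroid-only controls. If those show stronger inhibition, replenish the cytokine from then on.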